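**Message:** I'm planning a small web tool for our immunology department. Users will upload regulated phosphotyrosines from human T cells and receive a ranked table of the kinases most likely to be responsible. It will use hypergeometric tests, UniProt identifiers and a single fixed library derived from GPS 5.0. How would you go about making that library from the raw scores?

**Reply:** Your tool will compare explanations, each represented by whatever clears a threshold. A threshold controls how readily an item is admitted, but says nothing about how many rival lists admit it too. Should the same items excel everywhere, an exclusive threshold leaves the rivals nearly interchangeable.

In your library the rivals are tyrosine kinases, and those items may be phosphosites prominent in the training literature, though that remains a hypothesis. With a strict library, users could see distantly related kinases appear together and take them for independent findings.

For GPS 5.0 tyrosine models, tightening the false-positive rate from 15% to 4% increases overlap, so begin at 15% and measure how much the choice matters. Score one reference proteome, retain known phosphosites, and make trial libraries at 15%, 9% and 4%. In each, connect kinases whose Jaccard index, meaning shared sites over total distinct sites, is around 0.5 or higher. To look for study bias, bin sites by how many databases list them, and compare kinases per site at 4% between adjacent bins with Kolmogorov-Smirnov tests. An upward trend would suggest it. Release the library with the fewest connected kinases and reasonable coverage, and display those still connected as one entry.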